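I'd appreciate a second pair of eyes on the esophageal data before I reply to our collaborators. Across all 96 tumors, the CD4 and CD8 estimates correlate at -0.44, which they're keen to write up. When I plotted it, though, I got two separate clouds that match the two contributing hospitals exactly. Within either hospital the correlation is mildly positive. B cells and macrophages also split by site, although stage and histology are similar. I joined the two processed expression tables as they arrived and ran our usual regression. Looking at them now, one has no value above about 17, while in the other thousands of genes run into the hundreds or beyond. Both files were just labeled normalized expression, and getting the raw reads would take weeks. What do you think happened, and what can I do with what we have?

Almost certainly, one table is log2 transformed and the other is linear. A maximum near 17 is typical of logged expression, corresponding to about 130,000 before transformation. The regression therefore behaves differently at each hospital, and the offset between the two clouds creates the negative correlation. I would ask your collaborators to hold off writing up the -0.44.

You can probably repair this without the raw reads:

1. Ask each hospital for the units, log base, pseudocount, annotation, library preparation and any batch correction. Request gene-level counts or TPMs too, which can often be emailed the same day.

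2. Meanwhile, inspect the low-range table. Exact zeros with no negatives suggest log2(x + 1). Calculate 2^x minus 1 and sum each sample. Totals near one million support TPM or CPM, allowing for filtered genes. Negative values or a nonzero floor suggest another offset or transformation, so confirm before inverting.

3. Put both tables in the same linear units, matching your reference. Check the other table's totals as well. TPM and CPM both sum to a million, but only TPM adjusts for gene length, so they are not interchangeable.

4. Rerun each hospital separately using the same shared signature genes. Compare residuals and see whether the B cell and macrophage splits shrink. Any remaining separation could reflect library preparation or tissue handling.

5. Report each hospital's correlation with a confidence interval, plus a pooled estimate adjusted for site. Avoid running ComBat on the mixed table, since it cannot properly undo a log versus linear mismatch.

If the transformation cannot be recovered, use the linear cohort for deconvolution once its units are confirmed, and check the other with rank-based marker scores, which are unaffected by logging.

For now, tell them that the inverse relationship appears to be a processing artifact and you are rerunning it. The mildly positive correlations are also provisional, because one site was fitted on the wrong scale.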